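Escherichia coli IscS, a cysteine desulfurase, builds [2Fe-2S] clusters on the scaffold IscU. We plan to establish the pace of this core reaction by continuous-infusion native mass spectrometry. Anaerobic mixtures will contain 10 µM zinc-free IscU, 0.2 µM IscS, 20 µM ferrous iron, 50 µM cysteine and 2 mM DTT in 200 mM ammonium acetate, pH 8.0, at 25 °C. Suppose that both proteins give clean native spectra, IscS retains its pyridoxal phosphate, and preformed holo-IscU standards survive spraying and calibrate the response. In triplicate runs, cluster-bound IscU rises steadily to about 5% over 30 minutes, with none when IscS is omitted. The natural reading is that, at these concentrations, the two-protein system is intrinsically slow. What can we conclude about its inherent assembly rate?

The spectra register intact cluster-bound IscU present at each moment. Five percent of 10 µM is 0.5 µM, giving about 0.017 µM per minute, or 0.08 clusters per IscS per minute.

The standards dispose of spray losses and unequal response, and the omission control establishes dependence on IscS. Zinc inhibition and cofactor loss are excluded. The product accounts for only 1 µM each of iron and sulfur, so its formation cannot exhaust either substrate. Product hidden in IscS complexes would be limited to roughly 0.2 µM, too little to make the reaction fast.

These checks do not show that the chemistry proceeds normally in the spraying mixture. A folded, cofactor-loaded enzyme can turn over slowly, and a preformed standard bypasses every assembly step. Ammonium acetate at 200 mM and pH 8.0 supplies about 10 mM free ammonia and a ten-thousandfold excess of acetate over iron. It could alter iron loading of IscU, the protein interaction or desulfurase turnover. Inhibition is unproven, but would produce exactly this clean, reproducible, IscS-dependent rise.

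Fast chemistry could also leave little signal. DTT can release persulfide sulfur as sulfide, diverting iron into iron sulfide, and completed clusters may decay during incubation. Surviving the spray does not establish survival for 30 minutes in the reaction mixture.

The result is therefore a net accumulation rate in this medium and a lower bound on gross assembly there. It does not establish intrinsic slowness. The next step is to run the same concentrations in ammonium acetate and in a conventional buffer such as HEPES with salt, analysing timed aliquots after identical rapid anaerobic desalting. Holo-IscU incubated in each mixture without IscS should be carried through to measure losses. Until then, the figure should be reported only as about 0.08 clusters accumulated per IscS per minute in ammonium acetate with DTT.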